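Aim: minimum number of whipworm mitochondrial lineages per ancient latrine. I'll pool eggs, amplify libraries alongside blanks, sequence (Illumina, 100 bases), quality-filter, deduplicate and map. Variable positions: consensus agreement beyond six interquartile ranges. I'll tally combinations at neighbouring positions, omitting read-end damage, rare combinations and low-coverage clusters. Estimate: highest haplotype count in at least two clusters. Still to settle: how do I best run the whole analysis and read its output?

The logic is that each read comes from one mitochondrial molecule, so different base combinations across the same short stretch represent different maternal lineages. Clusters must therefore fit within single reads, and I can't join or add haplotypes across clusters.

Could sequencing errors make a uniform sample look mixed? After quality filtering, they run at roughly 0.1% per base and are mostly scattered. To add a lineage, they would have to make positions extreme outliers against that background, recur in enough independent molecules to pass the rarity filter, and raise the count at two separate clusters. Deduplication stops one PCR error being counted repeatedly, and excluding read ends removes most ancient deamination. Errors are very unlikely to get through all of that, so the filters are adequate. They will tend instead to discard real rare lineages, which is acceptable for a minimum.

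For each latrine, I'll trim adapters, quality-filter, map to the Trichuris trichiura mitochondrial genome and deduplicate, processing the blanks identically. I'll calculate consensus agreement at each position and flag those more than six interquartile ranges out on the low side. Then I'll group flagged positions into clusters, tally combinations only from reads spanning the whole cluster, and apply the damage, rarity and coverage filters with cutoffs fixed in advance. The output table will list each cluster's coordinates, spanning depth, haplotypes and supporting reads.

To read it, I'll rank the clusters by haplotype count and take the second value, which is the highest count reached by at least two. Counts of 5, 4, 4, 3 and 2 give four. A sample without qualifying clusters supports just one detectable lineage.

I'll report that number with its coverage as "at least N mitochondrial lineages" for each latrine.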